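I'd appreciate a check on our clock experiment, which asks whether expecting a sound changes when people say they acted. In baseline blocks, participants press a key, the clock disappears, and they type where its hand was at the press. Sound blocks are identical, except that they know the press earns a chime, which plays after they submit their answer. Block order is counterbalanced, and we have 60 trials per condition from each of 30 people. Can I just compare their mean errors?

Yes, a paired comparison suits this design. Clock-task means become ambiguous when an action and its outcome both occur before the judgment. People may then occasionally give the time of the wrong event, which moves the average by roughly the error rate times the delay. Your chime plays after the answer is submitted, with the clock already gone. There is no second clock reading to substitute, so you have no need to model such substitutions.

Calculate each error as reported minus actual press time, allowing for wraparound on the dial and converting to milliseconds. Average within person and condition, then subtract each baseline mean from the corresponding sound-block mean. Plot the 30 differences to check for extreme values or strong skew. If they look reasonable, run a one-sample t test against zero and give the mean difference with its 95% confidence interval.

A reliably positive difference means that people reported their presses as later when they expected a chime, and a reliably negative one means that they reported them as earlier.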